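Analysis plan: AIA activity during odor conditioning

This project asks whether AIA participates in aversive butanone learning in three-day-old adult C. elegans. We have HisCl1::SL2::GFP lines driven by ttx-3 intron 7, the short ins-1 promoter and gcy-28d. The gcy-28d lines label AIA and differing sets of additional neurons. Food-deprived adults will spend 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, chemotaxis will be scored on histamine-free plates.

The primary comparison will be between a broadly expressing line and that same line with HisCl1 knocked down in AIA. Restricted lines alone could yield a false negative if the rest of the circuit compensates.

We will tabulate labeling frequency by neuron and retain gcy-28d lines with dependable expression in AIA plus other cells. Each must learn without histamine and remain attracted to butanone after histamine alone. A two-way ANOVA will test its odor-by-histamine interaction.

Into an impaired line, we will inject equal concentrations of sense and antisense HisCl1 plasmids under the long ins-1 promoter. Parallel unc-4 constructs will spare AVF. Learning is defined as the buffer-treated chemotaxis index minus the odor-treated index, and its recovery on histamine will implicate the spared cell. GFP knockdown with the same promoters will check for RNA spread, although knockdown in faintly labeled ASI may escape detection.

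Recovery after sparing AIA will be reported as evidence for a circuit containing AIA, even if the restricted lines learn normally. Redundancy will remain tentative, since those lines might silence less effectively.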